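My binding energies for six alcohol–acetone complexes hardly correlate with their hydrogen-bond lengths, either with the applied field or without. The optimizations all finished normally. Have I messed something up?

Probably not. Six alcohols binding to the same acceptor often span only a few kJ/mol and a few hundredths of an ångström, so a weak correlation is unsurprising. The length reflects the local hydrogen bond, while the binding energy also includes dispersion, secondary contacts with acetone's methyl groups and monomer deformation. A bulky alcohol can therefore bind more strongly without having a shorter bond. The field adds another contribution through the change in dipole and polarizability on binding, and can strengthen binding while barely changing the length.

Look at the spread first. If the energies lie within about 2 kJ/mol, or the lengths within about 0.02 Å, there is little trend to resolve. With six points, you also need a correlation coefficient of about 0.81 in magnitude to reach the usual significance threshold. I'd only be suspicious if a much more acidic donor, such as hexafluoroisopropanol, failed to give a shorter, stronger bond than a simple alkyl alcohol at zero field.

Before writing it up, overlay the complexes to see whether they have comparable binding arrangements, since a normal finish doesn't guarantee the lowest conformer. Restart any odd one from two or three other geometries. Confirm too that the energies include dispersion and a consistent counterpoise treatment, and that the field calculations use monomers in the same field.

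If you want the strength of the hydrogen bond itself at zero field, compare the length with the red shift of the OH stretch or the electron density at the bond critical point. Both usually track it much better, and you may already have the frequencies. With the field on, report binding energy as the strength, with the red shift as support. Local measures may not follow binding there, so check them against your energies. If you want to know which complex is most stable, keep your binding energies and report the lengths alongside them. A zero-field SAPT decomposition can show whether dispersion explains the differences, while adding a couple of fluorinated alcohols would widen the range enough to test the correlation properly.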